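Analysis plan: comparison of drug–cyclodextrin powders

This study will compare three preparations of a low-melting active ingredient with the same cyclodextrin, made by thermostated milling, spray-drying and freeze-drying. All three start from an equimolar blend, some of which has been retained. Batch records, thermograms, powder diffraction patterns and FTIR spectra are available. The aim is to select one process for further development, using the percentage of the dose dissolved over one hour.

Assay every batch for intact drug before interpreting the solid-state data or weighing dissolution samples. Even short, cooled milling can destroy a sizeable fraction of a labile compound, probably through heat and shear at impacts, while leaving the usual signs of complexation. Dosing by recipe would then confuse drug survival with dissolution.

Several fresh portions per batch will be extracted for HPLC, with the retained blend as the extraction control. Three quantities will be reported:

- Measured loading is intact drug mass divided by powder mass.
- Recovery is measured loading divided by nominal loading, on the same moisture basis.
- Sample mass is target dose divided by measured loading.

Low recovery will trigger extended extraction and analysis of equipment rinses. Because susceptibility varies between compounds, no standard correction will be applied. At the end of each dissolution run, drug in solution and in the residue must account for the assayed dose.

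Processes will be judged on recovery first. If milling causes substantial loss, it will remain a candidate only if a lower-energy time course shows crystallinity disappearing before content declines.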